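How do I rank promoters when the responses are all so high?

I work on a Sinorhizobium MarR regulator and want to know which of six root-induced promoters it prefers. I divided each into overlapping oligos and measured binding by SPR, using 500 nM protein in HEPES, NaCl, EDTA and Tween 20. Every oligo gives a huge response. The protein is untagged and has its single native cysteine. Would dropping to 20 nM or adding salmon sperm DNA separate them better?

**Best answer:** Try reductant before either change. Your buffer lets that cysteine oxidize, and one per subunit can suffice to connect dimers. The extra mass may swamp the differences between oligos. Dilution can also cost you the real site: with a KD of a few hundred nanomolar, 20 nM fills less than a tenth of it.

Reduce an aliquot, add fresh 1 mM DTT to both the instrument buffer and the sample diluent, and rerun at the same 500 nM. If most responses fall away and a few remain, oxidation was the likely culprit.

Then keep DTT present and compare 10, 100 and 1,000 nM, including an unrelated oligo. Rank by 100 × response/Rmax, using late, reference-subtracted readings and Rmax = captured DNA response × (dimer mass/oligo mass) × 0.78. If DTT makes no difference, move on to charge-driven binding, aggregation and the chip surface.

How common this is remains unknown, as the evidence rests on one protein, and some MarR proteins instead release DNA when oxidized. Compare both states, and look for DTT-sensitive larger bands by nonreducing SDS-PAGE.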